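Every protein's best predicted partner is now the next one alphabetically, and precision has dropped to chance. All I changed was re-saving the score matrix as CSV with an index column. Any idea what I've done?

You've almost certainly read the index back as a data column, shifting every score one place right. Each protein's self-score, usually its highest, now sits under the next protein alphabetically, where it also escapes any diagonal mask.

Check the shape: N rows by N+1 columns confirms it. In pandas, load with pd.read_csv(path, index_col=0), or save with index=False if your loader expects only scores. If the matrix is square, look for a first column of 0, 1, 2 and a trimmed last column, and reload from the CSV or original.

Then assert that row and column labels match, mask the diagonal and rerun. If your earlier precision included self-pairs, report it without them too, as they may have been flattering it.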